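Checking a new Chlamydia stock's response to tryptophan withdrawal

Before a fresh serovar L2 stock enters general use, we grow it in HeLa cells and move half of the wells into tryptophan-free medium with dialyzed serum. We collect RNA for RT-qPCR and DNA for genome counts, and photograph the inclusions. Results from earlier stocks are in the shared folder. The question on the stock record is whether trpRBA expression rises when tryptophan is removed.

Use ordinary medium withdrawal and take trpRBA induction at face value. Harsher treatment and a polarity control become necessary when someone wants to rule out RNA loss downstream of tryptophan codons, since this medium can induce the operon and cause persistence without polarizing ytgCR. The stock record asks only about derepression, for which withdrawal is sufficient.

1. Infect matched wells with the new stock and a previously accepted stock at the same multiplicity. The older stock helps you distinguish a medium problem from a stock problem.
2. Prepare tryptophan-free medium with dialyzed serum, and add tryptophan back to one portion. Ordinary serum contains the amino acid, and using a common base keeps other nutrients equal.
3. At the same time after infection for all wells, rinse twice and apply the two media. Rinsing limits carryover, and rinsing both groups equalizes handling.
4. Harvest RNA and DNA after six hours. Repression lifts quickly, so you need not wait for the bacteria to look aberrant.
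5. Treat the RNA with DNase and include a reaction lacking reverse transcriptase. Contaminating DNA would inflate the low repressed baseline and make induction appear smaller.
6. Quantify trpB cDNA and genome copies against standard curves, and divide the first by the second. This corrects for differences in bacterial numbers between wells.
7. Divide the withdrawn value by the supplemented value, and repeat with independent infections. Expect a large increase, potentially around a hundredfold, but judge it against the accepted stock because timing and culture conditions affect its size.
8. Record a pass if induction is reproducible and comparable between stocks. If both respond weakly, check the serum and rinses first, as a shared source of tryptophan would affect both.

Enter the fold induction, medium lot and harvest time on the record. This completes the check, with no need for indolmycin or interferon-gamma.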